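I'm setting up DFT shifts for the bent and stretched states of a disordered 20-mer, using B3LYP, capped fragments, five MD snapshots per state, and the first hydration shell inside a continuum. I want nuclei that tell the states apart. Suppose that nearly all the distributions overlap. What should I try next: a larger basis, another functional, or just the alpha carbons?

Before any of those, ask what varies among snapshots that are meant to be replicates. Anything that would average away in a real sample, but is fixed differently in each input, becomes noise, and a better calculation just reproduces that noise faithfully.

Your hydration shell fits that description. With five snapshots it can swamp most of the contrast, so overlap needn't mean that the states have the same shifts.

Rerun the same geometries with the waters deleted, in continuum alone (ε = 78.4). Absolute amide proton values will worsen, but mostly by an offset common to both states. Functional and basis tend to matter little for separation. Don't restrict yourself to alpha carbons, because atom type won't tell you which nuclei respond. Do try PPM or SPARTA+, which can discriminate at least as well as DFT for almost nothing.

Look for gaps exceeding 3.29 pooled standard deviations. Other groups' experience is mixed, so compare gap and spread separately across your two runs. If water is responsible, the spread should shrink while the gaps largely remain.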